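Does finding little inside a cell mean that little was ever there? Consider bacteria counted within macrophages while an antibiotic sterilises the surrounding medium. A strain that frequently escapes alive is killed outside and scored as a poor survivor. Plating antibiotic-free medium after a short interval exposes the missing traffic.

Consider also the hunt for a metabolite that mimics a drug. The right molecule may become scarcer in treated cells, possibly through secretion, while remaining too dilute in the medium to be flagged. Both methods examine just one side of a boundary that their target may cross.

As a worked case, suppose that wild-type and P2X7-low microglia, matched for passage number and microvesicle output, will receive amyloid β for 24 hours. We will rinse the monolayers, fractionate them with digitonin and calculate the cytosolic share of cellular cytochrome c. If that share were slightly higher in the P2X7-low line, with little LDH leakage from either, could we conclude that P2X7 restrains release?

The calculation counts only what stays behind. Whenever one group sends more across the boundary, its total is understated more. Cytochrome c stands in for the bacteria or the metabolite, and the discarded medium is the unexamined side. Wild-type release could thus look smaller while being larger, and P2X7 would be credited with protection.

The conclusion is unsafe. Limited evidence suggests that amyloid-treated microglia export cytochrome c in microvesicles and that P2X7 governs the loading, so matching vesicle output is no safeguard. Compare the lines by L = 100 × (1 − treated/untreated), using mitochondrial cytochrome c divided by VDAC. Irrespective of LDH, spin the medium at 800 × g for 10 minutes and return those cells to the harvest. Then collect vesicles at 10,000 × g for about 30 minutes and measure their cytochrome c directly.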